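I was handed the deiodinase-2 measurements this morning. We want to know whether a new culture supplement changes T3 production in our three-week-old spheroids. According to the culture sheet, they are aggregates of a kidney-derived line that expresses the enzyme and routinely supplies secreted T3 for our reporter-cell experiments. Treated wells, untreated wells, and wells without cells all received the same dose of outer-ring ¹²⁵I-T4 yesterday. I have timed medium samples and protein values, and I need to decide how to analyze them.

Will the product be in these tubes? With young cerebral organoids full of precursors, I would doubt it, since their T3 may be retained or degraded, and I would assay sonicates with unlabeled T3. But this line already supplies secreted T3, so its product survives and gets out. I'll chromatograph the medium as planned. Using the linear time points, I'll calculate 2 × blank-subtracted fraction of counts in T3 × pmol T4 ÷ (mg protein × hours), then compare T3 release between treated and untreated spheroids.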